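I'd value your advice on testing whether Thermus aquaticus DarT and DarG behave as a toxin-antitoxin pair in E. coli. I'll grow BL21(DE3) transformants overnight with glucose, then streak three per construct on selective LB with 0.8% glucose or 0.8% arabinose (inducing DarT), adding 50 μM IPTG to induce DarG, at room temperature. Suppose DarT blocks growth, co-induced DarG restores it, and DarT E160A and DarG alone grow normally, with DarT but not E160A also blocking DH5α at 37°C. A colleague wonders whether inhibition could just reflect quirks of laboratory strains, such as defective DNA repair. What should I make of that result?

I start by asking what this kind of streak test relies on. It suits proteins from ordinary mesophilic bacteria, which fold and work at E. coli growth temperatures and find their target in that host. These come from a thermophile, so I might worry that they would be sluggish at room temperature. But that would produce a lack of inhibition or a failed rescue, and here both effects appear. Evidently both proteins are active enough. The target is available too, since DarT ADP-ribosylates single-stranded DNA, which any replicating cell exposes.

Next I consider whether the host is unusually vulnerable. Your colleague's idea is reasonable for an enzyme that modifies DNA, and DH5α does carry recA1. To explain the result away, however, a repair defect would have to make an otherwise harmless protein inhibitory in both strains. BL21(DE3) has functional RecA and comes from the B lineage, whereas DH5α is a K-12 derivative. BL21's own deficiencies in the Lon and OmpT proteases aren't shared by DH5α. Strain background could alter the severity, but I see little room for it to create the whole effect.

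Could it simply be the burden of making a foreign protein? E160A differs by one catalytic residue and is harmless under the same induction. It could conceivably accumulate less, but DarG restores growth while asking the cells to make yet another protein, which fits poorly with burden.

I would therefore read this as good evidence that DarT and DarG behave as a toxin-antitoxin pair in E. coli. DarT inhibits growth in a way that depends on its catalytic glutamate, and DarG counteracts it without being harmful itself. I'd tell your colleague that inhibition in RecA-proficient BL21(DE3) makes defective repair an unlikely explanation. The streaks don't distinguish arrest from killing or establish the pair's role in Thermus, but your conclusion needs neither.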